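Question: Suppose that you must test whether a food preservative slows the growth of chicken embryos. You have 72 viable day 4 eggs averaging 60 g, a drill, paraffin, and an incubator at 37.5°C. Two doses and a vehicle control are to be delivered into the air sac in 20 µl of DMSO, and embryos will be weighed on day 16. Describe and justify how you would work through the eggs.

Model answer: The method deposits a small, undiluted volume near a living target, and repeats this many times. Local injury in such procedures depends on where the target lies and how long it stays there. Doing one operation on every specimen before starting the next operation prolongs that contact, most of all for the earliest specimens.

The convenient position for drilling is blunt end up. Because the young embryo floats on top of the yolk, this probably brings it directly beneath the solvent. Leaving dosed eggs so for even a few minutes has been reported to increase mortality, although no controlled comparison establishes by how much. Injecting a whole tray would risk depleting every group, and unequal delays could make the preservative seem poisonous.

The work should therefore be arranged around each egg's time upright after dosing. First mark the air sacs, randomise the eggs and draw up an order that interleaves the three treatments. Set out the solutions, labels, molten paraffin and a rack that holds eggs on their sides. Then disinfect and drill a single egg, and place the 20 µl on the inner shell membrane without puncturing it. Seal it and lay it horizontally at once, aiming for seconds. Record it, and only then begin another. Return the eggs to random incubator positions, still horizontal, without any period of standing to absorb the dose.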